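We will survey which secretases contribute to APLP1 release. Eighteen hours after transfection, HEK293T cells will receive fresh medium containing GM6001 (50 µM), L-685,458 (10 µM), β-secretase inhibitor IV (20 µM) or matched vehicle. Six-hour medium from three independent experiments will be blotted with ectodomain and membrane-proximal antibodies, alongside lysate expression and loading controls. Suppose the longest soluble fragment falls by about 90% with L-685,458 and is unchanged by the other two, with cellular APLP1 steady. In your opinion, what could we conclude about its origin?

What the blot reports is the amount of a long APLP1 species, carrying both epitopes, that accumulates in medium over six hours. A 90% fall could reflect less substrate, less release or less cutting. Steady cellular APLP1 argues against the first, and a general secretion failure would lower the shorter shed forms too, which I can see in the same lanes.

Could this be a peculiarity of L-685,458? It is a well-characterised active-site inhibitor of γ-secretase, although 10 µM is a generous dose and it can also inhibit signal peptide peptidase family members. Those enzymes prefer type II membrane proteins, whereas APLP1 is type I and a known γ-secretase substrate. An off-target action would have to remove nearly all of this fragment while sparing cellular APLP1, through a route untouched by either sheddase inhibitor. That seems much less likely than the intended action.

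I also wonder whether the band could be full-length APLP1 in vesicles, since both antibodies would recognise that. But if there were no γ-secretase cut, I'd expect such material to persist with the inhibitor, and a conventionally shed ectodomain should persist too, because shedding comes before the usual γ-secretase step. Neither readily explains a 90% loss. Cutting a previously shed stub cannot release a large ectodomain-bearing fragment at all.

I'd conclude that release of the longest fragment depends on γ-secretase activity and needs neither GM6001-sensitive metalloproteases nor BACE1 individually, assuming the shorter forms show that those inhibitors worked. Its likeliest origin is direct γ-secretase cleavage of unshed APLP1 within the membrane, in these transfected cells. Absence of the C-terminal epitope and loss of the band in presenilin-deficient cells would strengthen that assignment, and mapping its end would locate the cut, but I'd expect those tests to confirm the reading.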